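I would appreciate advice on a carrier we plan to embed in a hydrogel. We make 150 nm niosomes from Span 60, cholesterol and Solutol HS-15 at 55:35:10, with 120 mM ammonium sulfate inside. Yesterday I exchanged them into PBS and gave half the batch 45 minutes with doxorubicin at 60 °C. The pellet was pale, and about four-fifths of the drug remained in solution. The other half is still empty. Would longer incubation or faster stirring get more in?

Load the remaining half at room temperature. Doxorubicin crosses these membranes without heat, and more time at 60 °C would probably just deplete their ammonium gradient further. Stirring will not help.

Immediately beforehand, replace the PBS with 0.1 M Tris, pH 9.0. This can about double entrapment, probably because more drug is uncharged and able to enter. Use fresh vesicles if the stored ones load poorly.

Add 100 µL of 1 mg/mL doxorubicin in saline per 900 µL of suspension containing roughly 1 mg of membrane. Cover with foil and test at 15, 30 and 60 minutes. Each time, retain some suspension and spin the rest of the sample at 4 °C. Dilute suspension and supernatant identically into 1:1 isopropanol and Tris, then measure at 482 nm with matched standards. Percent entrapment is 100 × (1 − supernatant/total).

Something near 60% is realistic, but the evidence is sparse, so confirm it on another batch. Include Tris-filled vesicles to measure gradient-independent uptake, spin drug alone to detect precipitation, and check that total drug stays constant. Remove free drug before casting your gel.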